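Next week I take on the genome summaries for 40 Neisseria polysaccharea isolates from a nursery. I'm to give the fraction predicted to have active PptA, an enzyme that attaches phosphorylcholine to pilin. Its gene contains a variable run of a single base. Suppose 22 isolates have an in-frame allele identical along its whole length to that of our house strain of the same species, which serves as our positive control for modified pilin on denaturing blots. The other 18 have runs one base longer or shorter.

My instinct is to call intact frames ON and frameshifts OFF, so let me think about what that assumes. It assumes that every in-frame allele in the set makes a working enzyme.

I know where that fails. In Neisseria meningitidis, PptA modifies pilin with an eight-base run, but an eleven-base run, also in frame, gives no detectable phosphorylcholine. If a similar exception existed in my species, an untested in-frame length could inflate my count.

But I have no untested in-frame length. All 22 intact genes are exact copies of the allele in our house strain, and that strain demonstrably modifies its pilin. The evidence comes from this species and this very sequence, so I am not borrowing a result from meningococci. How some other length would behave has no bearing on these isolates. The remaining 18 are each shifted by one base and are OFF.

The ordinary frame count will do, and I have nothing to add at the bench. I'll enter 22/40, or 55%, as the predicted active fraction.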